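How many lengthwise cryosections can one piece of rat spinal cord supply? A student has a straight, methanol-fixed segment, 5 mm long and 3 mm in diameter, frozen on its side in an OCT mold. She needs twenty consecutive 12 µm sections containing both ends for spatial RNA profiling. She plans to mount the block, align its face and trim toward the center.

Each cut samples a plane. A cylinder of length L tilted by θ has ends offset in depth by about L tan θ. With diameter d, they share a depth of d − L tan θ, giving (d − L tan θ)/t complete sections of thickness t.

For threadlike specimens, the offset can consume the diameter, which justifies re-embedding on OCT already sectioned flat. Her cord is 3,000 µm across, so even 2° leaves about 235 of 250 sections. She should mount and cut as planned.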